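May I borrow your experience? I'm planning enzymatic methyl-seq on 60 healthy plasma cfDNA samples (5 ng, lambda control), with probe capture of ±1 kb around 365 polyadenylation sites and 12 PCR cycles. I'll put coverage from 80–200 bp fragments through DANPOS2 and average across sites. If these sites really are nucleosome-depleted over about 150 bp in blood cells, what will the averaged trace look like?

Let's start with what survives in plasma. Nucleosomes protect about 147 bp, giving fragments near 167 bp with linker, while exposed DNA is preferentially lost. Most healthy cfDNA comes from blood cells, and our 80–200 bp window keeps mononucleosomes, so a depleted region should give fewer fragments.

Now suppose we get a wrong answer despite perfect lambda conversion. Lambda can't tell us about uneven recovery. Polyadenylation sites are AT-rich, conversion makes them more so, and capture and PCR can under-recover such fragments. That bias is shared across samples, so averaging won't remove it. But which way does it push? It deepens a central dip. To erase real depletion, we would need central fragments to be recovered better, by perhaps twofold if coverage is truly halved, and that is unlikely. With gentle enzymatic conversion and 12 cycles, we would expect some distortion of depth, with the trough intact. It would matter more if we were using the dip alone to prove depletion.

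We could also misread the edges, since capture falls off near the ends of the probe tiling. Those are about 1 kb away, though, far beyond one fragment length, so they won't shape the centre provided the probes cover it evenly.

So we should see a trough at or near the polyadenylation site, roughly 150–250 bp wide, with sloping sides and a floor above zero. Coverage should recover on either side, probably with modest shoulders and, if neighbouring nucleosomes are well positioned, fading ripples about 190 bp apart. We should orient sites by transcription direction before averaging. If we want to quote the depth as occupancy, we should run sheared, protein-free genomic DNA through the same workflow to measure the sequence contribution.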